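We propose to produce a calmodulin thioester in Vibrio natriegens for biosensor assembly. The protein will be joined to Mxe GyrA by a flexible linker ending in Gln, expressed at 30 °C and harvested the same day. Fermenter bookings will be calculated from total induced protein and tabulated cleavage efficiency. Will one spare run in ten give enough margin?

This schedule assumes that a reactive intermediate keeps until it is needed. Intermediates that react willingly often decay while waiting, so counting everything made overstates the usable supply.

Your intermediate is the fusion, which can hydrolyze before harvest. In E. coli, Gln, Lys and Arg junctions can lose nearly half at this temperature. I can only suspect the same in Vibrio, but it would mean almost twice as many runs.

Before booking, try Gly directly ahead of the intein. The tables discourage it, yet it can hold cellular losses below roughly 10% while giving good recovery. Findings across laboratories are inconsistent, so compare both junctions in your host at the planned 30 °C, measuring fusion against free intein on a thiol-free gel with correction for mass. Cleave each with 200 mM MESNA, pH 7.4, for at least 12 hours at room temperature, and calculate the bookings from thioester recovered per liter.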